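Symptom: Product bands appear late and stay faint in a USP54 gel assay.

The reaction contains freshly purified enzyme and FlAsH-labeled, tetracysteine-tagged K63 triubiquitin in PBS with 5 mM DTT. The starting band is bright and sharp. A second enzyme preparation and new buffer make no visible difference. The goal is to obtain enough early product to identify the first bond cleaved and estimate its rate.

Likely cause: The FlAsH label is slowing USP54. Loading more enzyme can strengthen the product bands, but the assay will still understate activity.

Remedy: Remake the substrate with just one cysteine at the proximal ubiquitin's C terminus. React it with 1.1 equivalents of TAMRA–maleimide in PBS with 1 mM TCEP for an hour at room temperature. Add 5 mM DTT, then clean up by dialysis and size exclusion.

Verification: Before adjusting enzyme levels, follow the new substrate and unlabeled chains in parallel by Coomassie. If the labeled chains lag, test the tag and free dye separately.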